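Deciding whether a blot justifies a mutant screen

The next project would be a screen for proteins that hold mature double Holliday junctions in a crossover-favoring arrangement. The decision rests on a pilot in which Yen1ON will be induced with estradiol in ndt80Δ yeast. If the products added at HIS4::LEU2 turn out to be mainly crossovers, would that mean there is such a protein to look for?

The bands sum the output of every active pathway in cells that both hold old junctions and keep making double-strand breaks. Those continuing breaks skew Yen1ON products toward crossovers, and the ratio becomes roughly even when they stop. How they cause the skew is unsettled, so the pilot would not establish that any protein orients mature junctions. A screen could also return mutants that merely make fewer late breaks.

Before committing, see whether products increase in uninduced cells. If so, repeat the pilot in a REC104-FRB anchor-away background. After seven hours of sporulation, stop new breaks in one portion with 1 µg/mL rapamycin and give another DMSO. At eight hours, set up vehicle and 4 µM β-estradiol cultures from each. Make sure products level off with rapamycin alone.

Take the ratio of crossover gain to noncrossover gain through hour twelve, correcting the DMSO gains for their uninduced control. If the excess disappears after shutdown, as you should expect, do not build the screen on this readout.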